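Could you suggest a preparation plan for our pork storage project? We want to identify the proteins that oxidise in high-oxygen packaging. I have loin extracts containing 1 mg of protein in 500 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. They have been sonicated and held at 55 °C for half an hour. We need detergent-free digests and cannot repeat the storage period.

Your extracts are ready for SP3 bead capture as they stand, so do not neutralise them or remove the N-ethylmaleimide first. Although the beads and SDS-coated proteins carry the same charge, you should lose only around a tenth or less at binding. Ethanol appears to aggregate unfolded proteins onto the surface, even those that are very soluble when native. Moving to the customary pH of 7 or above would give up protection against artificial oxidation unnecessarily.

1. Start with one extract, mixing it with 5 mg of drained carboxylate magnetic beads for five minutes.
2. Shake with 500 µl of absolute ethanol for another five, then allow two minutes for magnetic separation. Retain the supernatant.
3. Perform five washes with 80% ethanol.
4. Add 10 µg each of Lys-C and trypsin in 50 mM HEPES, pH 7.7. Digest, collect, elute again and pool.

Before committing the remaining pork, assay that supernatant against matrix-matched standards. Its concentration times its volume, divided by 1 mg, gives the fraction missed. Judge binding by that figure, since peptide recovery may be only about half even when capture is good.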